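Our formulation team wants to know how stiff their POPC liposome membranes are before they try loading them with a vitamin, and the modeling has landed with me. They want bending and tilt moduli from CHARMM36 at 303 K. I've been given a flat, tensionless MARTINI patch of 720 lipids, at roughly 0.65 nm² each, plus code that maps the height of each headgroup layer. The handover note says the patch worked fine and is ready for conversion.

Working in MARTINI doesn't establish that it is big enough with atoms. I'll be extracting the moduli from motion shared by the leaflets, and that disappears beyond a wavevector qd that depends on the model. DPPC's is around 1.1 nm⁻¹ in MARTINI and 0.82 in CHARMM36, which nearly doubles the lipids needed. The all-atom guidance covers only DPPC, so 0.82 is just my opening guess for POPC.

First I'll count what I could fit. My provisional limit is 0.9qd ≈ 0.74 nm⁻¹. With N lipids of area a, L = √(Na/2), giving 15.3 nm for this patch. Putting integers into q = (2π/L)√(i² + j²) yields 0.41, 0.58 and then 0.82 nm⁻¹. That makes two usable magnitudes when three parameters demand at least four. No amount of running will change that.

So I'll start with 1,800 lipids, about 24 nm across. That provides 0.26, 0.37, 0.52 and 0.58 nm⁻¹, with another on the boundary. I'll keep the tension at zero and reserve at least a microsecond, since the broad atomistic ripples will be sluggish and 5% precision could take longer still.

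Next I'll compute Fourier amplitudes for the upper and lower phosphorus surfaces and average their product, C(q) = Re⟨h₊(q)h₋(q)*⟩. The model is L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Bending modulus κ, tilt modulus κθ and qd all stay free.

Then I'll redraw the window using POPC's own qd and refit. If qd were as low as 0.6 nm⁻¹, only three magnitudes would remain and I would have to enlarge the system again.

For error bars, I'll compare different directions at the same magnitude and move the fitting limit. If qd is close to √(κθ/κ), I'll warn the team that it trades off against the tilt modulus. I won't use agreement with MARTINI as my stopping rule, because the two models can have different moduli even when fully converged.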